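Dear student,

Seeing equal biofilm stain in two wells, you might hastily conclude that the bacteria ignored a treatment. But the assay dissolves the surface ring together with the bottom film, and a heavy ring can hide substantial growth below.

You might likewise call bees indifferent when they divide their time evenly between blue and ultraviolet light. Most enter blue first, and longer stays in ultraviolet probably balance the account. Each total lumps together things that behave differently.

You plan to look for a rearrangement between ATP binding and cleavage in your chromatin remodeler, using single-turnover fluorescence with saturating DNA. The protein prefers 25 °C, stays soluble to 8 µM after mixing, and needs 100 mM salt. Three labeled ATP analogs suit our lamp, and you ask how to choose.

Your trace lumps things together too, so one event could conceal another. The rearrangement is your bottom film. Against it runs the dimming of any diphosphate that leaves, which could cancel it as the bees' biases cancel. You would then omit a real step. For your protein this is only a suspicion, but you couldn't score the parts separately afterwards if they shared a rate.

So measure each diphosphate's Kd first, as koff/kon, checking koff with an unlabeled ADP chase. Among analogs that bind rapidly and are cleaved, take the one whose Kd falls furthest below 8 µM. At 1 µM, nearly 90% stays bound. Keep nucleotide near 1.5 µM. If a slow phase keeps pace with cleavage, try ATPγS with the matching label. Seeing the phase while hydrolysis is negligible would argue that rearrangement comes first.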